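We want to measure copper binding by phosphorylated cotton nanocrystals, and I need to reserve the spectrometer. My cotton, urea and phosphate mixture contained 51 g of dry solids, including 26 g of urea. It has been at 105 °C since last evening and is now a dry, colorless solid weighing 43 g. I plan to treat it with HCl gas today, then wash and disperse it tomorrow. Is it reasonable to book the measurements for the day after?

Book next week, because gassing today would cost you the sample. Incompletely cured, unwashed cellulose blackens almost instantly and permanently in room-temperature HCl, even when it looks dry and clean.

Your solid should approach 51 − 26 = 25 g, plus a little retained ammonia. Keep it ventilated at 105 °C and weigh it periodically until the losses from urea and then its labile products level off, roughly two to three days altogether. The tolerable residue is unknown, so expose a small portion first and extend the cure if it blackens.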